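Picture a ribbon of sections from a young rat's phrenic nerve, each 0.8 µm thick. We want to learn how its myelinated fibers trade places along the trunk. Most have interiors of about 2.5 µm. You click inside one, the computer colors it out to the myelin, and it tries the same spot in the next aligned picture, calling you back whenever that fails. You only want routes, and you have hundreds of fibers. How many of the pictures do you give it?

Give it every one. Your corrections equal axons times steps times the failure rate per step, and that rate depends on spacing. For interiors below roughly 4 µm, it grows faster than the step count shrinks. Double the spacing and expect about a third more corrections; triple it and expect approaching half again. Trigonometry on a tilted cylinder won't predict this, because real profiles meander, deform and align imperfectly, leaving the seed outside. The evidence for those amounts is narrow, so check yours by tracing one short stretch all three ways and comparing total stops.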